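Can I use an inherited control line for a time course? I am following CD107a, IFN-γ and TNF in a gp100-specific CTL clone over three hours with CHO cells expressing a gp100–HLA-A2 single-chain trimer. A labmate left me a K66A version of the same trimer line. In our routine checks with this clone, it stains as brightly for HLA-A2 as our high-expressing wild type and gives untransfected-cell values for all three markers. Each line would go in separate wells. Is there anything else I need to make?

No, your existing line will do. K66A causes trouble when it is chosen on the strength of its effect on some other TCR and peptide. It may then leave enough recognition to activate sensitive T cells, and it can lower trimer expression even though the peptide is linked. Someone starting with an untested TCR would do better to try V152E first.

Your routine checks, however, use the very clone and peptide in your experiment. All three responses are at background, and the bright, matched staining shows that this is not due to a shortage of surface HLA-A2. A new mutant would have to meet that same standard, so rebuilding would gain you nothing for this time course.

Plate wild-type, K66A and untransfected cells separately, add the same number of T cells to each well, and sample all three conditions at every time point. Stain the CHO cells for HLA-A2 on the day as usual, and use the K66A wells as your negative control.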